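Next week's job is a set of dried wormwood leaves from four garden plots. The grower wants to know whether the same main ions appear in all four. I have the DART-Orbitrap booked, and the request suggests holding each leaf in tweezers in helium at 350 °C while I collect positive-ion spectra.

I will skip the tweezers. At that temperature an exposed wormwood leaf gets heat-damaged and scatters particles into the interface, which could make the plots look falsely alike. A paper cone prevents the visible damage and mess. I expect poorer signal-to-noise for most ions, at worst around a third of the bare value, but they will still be detectable.

For each plot I will twice fold a filter-paper disc, put 10 mg of leaf in its point, clamp it closed and run it for 30 seconds with the point on the gas axis.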